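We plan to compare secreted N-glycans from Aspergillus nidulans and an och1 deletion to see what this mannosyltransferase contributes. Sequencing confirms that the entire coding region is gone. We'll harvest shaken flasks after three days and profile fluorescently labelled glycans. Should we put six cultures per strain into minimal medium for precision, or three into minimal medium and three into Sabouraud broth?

Best answer: Residual enzyme is what people usually query in a knockout, but removing the whole coding region disposes of that.

I'd look instead at resting a general claim on one simplified environment. A defect stays hidden wherever the missing function isn't being called upon. In DNA repair rebuilt from purified proteins, a mutant that fails in cells can look normal until the salt is raised modestly, possibly because low salt props up its weak contacts.

Your growth medium could be that forgiving buffer. If the parent isn't using Och1, six replicates will only give you a more precise match, and you may wrongly report that the enzyme contributes nothing.

This happens in A. fumigatus, where the wild type makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably through a change in expression. For your species it's only a suspicion, and since the inducing ingredient is unknown, Sabouraud may not work.

Take the split design as a pilot. Use one batch of broth and process an uninoculated portion to identify medium glycans. Add a complemented strain driven by a constitutive promoter such as gpdA, and look well beyond Man9. If parent and mutant match while that strain gives extra peaks, the enzyme works and you should try further media. If all three match, check expression and consider redundant enzymes before declaring the gene irrelevant.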